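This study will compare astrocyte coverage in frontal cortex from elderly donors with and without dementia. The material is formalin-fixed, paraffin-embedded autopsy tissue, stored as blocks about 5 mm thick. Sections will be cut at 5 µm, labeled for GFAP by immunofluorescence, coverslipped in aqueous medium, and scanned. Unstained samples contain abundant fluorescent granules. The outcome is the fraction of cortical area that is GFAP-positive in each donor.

We will quench with copper sulfate after immunolabeling, following the standard slide procedure. Once the secondary antibody has been washed off, slides will receive our usual incubation in copper sulfate in ammonium acetate at pH 5, then be rinsed and mounted.

Copper needs to precede antibodies when millimeter-thick pieces are stained whole and solvent-cleared, because late treatment there suppresses specific labeling along with background. Even for that case, laboratories report mixed outcomes. Our tissue is stained as 5 µm sections and mounted in aqueous medium, so we expect only the modest loss normal for slides and have no reason to change the order.

As routine quality control, the operator will scan adjacent quenched and unquenched sections, with no-primary controls, at the same settings to verify that granules dim and processes remain distinct. Staining batches will include both donor groups. An analyst blinded to diagnosis will apply one threshold derived from the quenched controls, average the positive area fraction within each donor, and compare groups using donors as the independent units.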